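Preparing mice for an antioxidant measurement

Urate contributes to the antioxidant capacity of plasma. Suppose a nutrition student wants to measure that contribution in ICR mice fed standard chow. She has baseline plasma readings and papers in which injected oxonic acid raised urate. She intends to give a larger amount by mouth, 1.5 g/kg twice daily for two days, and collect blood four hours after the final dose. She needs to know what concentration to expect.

Oral oxonic acid on this schedule can leave urate near saline levels, apparently because uricase inhibition is incomplete. Injection results therefore cannot simply be scaled up. Even with 1.5 g/kg inosine in each dose, expect only about 120 µM. A precursor is not always necessary: oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in Kunming mice, alongside kidney injury. Because laboratories disagree, the student should first pilot her chosen regimen against saline, sampling about one, two, four and eight hours after dosing.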